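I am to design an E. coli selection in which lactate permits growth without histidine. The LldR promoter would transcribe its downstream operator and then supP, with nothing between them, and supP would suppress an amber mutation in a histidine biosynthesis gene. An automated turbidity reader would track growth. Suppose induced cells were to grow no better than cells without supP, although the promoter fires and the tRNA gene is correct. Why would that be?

I would be looking at a known failure. Putting that transcribed operator directly on supP's 5′ end can wipe out suppression, and reading growth instead of fluorescence changes nothing about the tRNA. My instinct says RNase P should clear away the extra RNA, since it does so for natural precursors, but that does not guarantee a useful supply of suppressor.

I can't name the mechanism. Perhaps the extension stays attached and disables the tRNA. Perhaps processing is fine and too little RNA builds up, in which case a ribozyme could help as a folded spacer.

I don't need to settle that, because inserting a hammerhead does restore supP activity. Seeing growth return would not tell me which explanation was right, either. What about putting the native leader behind the operator? That would be a new experiment, whereas the ribozyme has already worked.

I want a host that retains release factor 1, since uninduced readthrough is considerable without it. The operators stay put. I'll draw a hammerhead after the transcribed one, pair its 5′ arm with the start of supP, and position cleavage immediately ahead of the tRNA's first base.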